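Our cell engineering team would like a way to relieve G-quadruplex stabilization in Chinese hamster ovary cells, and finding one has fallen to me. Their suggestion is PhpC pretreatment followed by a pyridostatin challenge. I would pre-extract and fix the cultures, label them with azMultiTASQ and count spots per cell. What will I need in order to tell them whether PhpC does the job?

The usual test looks for fewer spots with both drugs than with pyridostatin, but it assumes that PhpC adds no spots of its own. In HeLa cells prepared this way, about five hours of 20 µM PhpC increases cytoplasmic foci some four- to fivefold. A shift like that could bury a real reduction in the pyridostatin response. Hamster cells are untested in this assay, so I must treat their baseline as unknown.

Measuring it costs me just one more group. I'll run untreated, PhpC, pyridostatin and combined cultures together, starting from 20 µM PhpC for 1 h and then 2 µM pyridostatin for 4 h. Thresholds stay fixed, and nucleus and cytoplasm get separate counts.

Only matching untreated and PhpC counts would justify the direct comparison, so I'll plan around a shift. My spreadsheet will give both the difference and the ratio for pyridostatin against untreated, and for the combination against PhpC. I'll seed all four groups twice over, using the second set for γH2AX staining with pyridostatin at 10 µM.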